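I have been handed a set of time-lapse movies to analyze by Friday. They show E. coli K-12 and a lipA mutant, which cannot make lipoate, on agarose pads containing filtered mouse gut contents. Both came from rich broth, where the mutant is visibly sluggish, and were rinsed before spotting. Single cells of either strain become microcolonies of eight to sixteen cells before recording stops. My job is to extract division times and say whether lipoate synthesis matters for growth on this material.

A quick table of matching division times would invite the claim that synthesis is unnecessary, when every division on film might have run on lipoate from the broth. Lipoate is covalently attached to its enzymes and works repeatedly, so rinsing will not remove it. If a founder holds Q and needs Qmin, it can double about log2(Q/Qmin) times. A sixteenfold surplus would account for my largest microcolonies.

I am tempted to take the sluggish broth growth as proof that there is no surplus. However, demand on the pad could be lower. Better tracking cannot resolve this, so I need founders with a different history.

First I will check that the mutant requires lipoate in our defined medium. If so, I cannot simply omit it. I will titrate down to a level that caps yield while leaving the cells viable. Then I will grow both strains at that level and with plenty, which shows whether the new medium has an effect of its own.

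Each of the four cultures goes onto pads with and without lipoate, at a rescue dose that I will titrate on the pads. I will compute log2(final cells/founders), counting founders after they have settled, and tally those that never start separately. Sparser spotting and longer recording should let me see any late arrest.

If only the depleted mutant stops and supplemented pads rescue it, stored lipoate probably explains the first movies. If supplementation fails, I must consider starvation injury, poor delivery or another role for an intermediate, which I could probe with a mutant blocked earlier. If depleted cells keep up for many generations, lipA is dispensable on these pads.

I am extrapolating from indirect evidence on one quinone in another species, so either outcome is possible. On Friday I will report only that broth-grown cells showed no defect over three to four divisions.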